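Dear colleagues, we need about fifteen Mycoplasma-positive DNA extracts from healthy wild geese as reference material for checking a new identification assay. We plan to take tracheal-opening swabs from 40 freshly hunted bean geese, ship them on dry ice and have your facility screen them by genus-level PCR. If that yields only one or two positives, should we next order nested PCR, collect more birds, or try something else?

Thank you for asking ahead. Both of your named fallbacks would keep drawing material from the same spot. When bacteria are confined mostly to another part of the host, greater sensitivity has little to work on, and more animals mainly supply more negatives. This is easily overlooked when the spot is the traditional one for related organisms.

The airway owes its reputation to the mycoplasmas of chickens and various other birds. Those of geese are associated with the cloaca and reproductive tract. At the few per cent typical of goose throats, fifteen extracts could cost you several hundred birds, and you might wrongly decide that only farms or clinical cases can supply them.

Try cloacal swabs, preferably from the outset. Healthy wild geese commonly carry Mycoplasma there, and 40 birds stand a good chance of meeting your target, although rates may vary with place and season. Pass a sterile synthetic swab 1–2 cm through the vent and roll it on the lining, since a smear of droppings is not the sample we want. Put it in PCR-compatible preservative, chill it and freeze it that day.

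We will screen with an internal amplification control, run species-specific assays starting with M. anserisalpingitidis, and sequence the 16S product of any unidentified positives, so that each cloacal extract reaches you as well characterised as we can manage.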